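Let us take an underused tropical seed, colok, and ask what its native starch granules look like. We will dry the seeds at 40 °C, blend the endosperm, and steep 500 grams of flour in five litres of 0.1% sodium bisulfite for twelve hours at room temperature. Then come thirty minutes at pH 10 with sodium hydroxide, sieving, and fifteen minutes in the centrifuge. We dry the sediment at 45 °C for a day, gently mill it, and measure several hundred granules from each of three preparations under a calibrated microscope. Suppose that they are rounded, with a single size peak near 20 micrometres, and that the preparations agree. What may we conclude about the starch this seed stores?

We may conclude that colok stores its starch as rounded granules in a single size population, with a peak near 20 micrometres. Several hundred granules per preparation are enough to show that shape and distribution, and the agreement among three preparations makes the result reproducible. We might wonder whether the alkali has swollen or cracked them, but pH 10 is only about 0.1 millimolar hydroxide, roughly a thousandth of what it takes to gelatinise starch at room temperature. Half an hour there loosens the surrounding protein and leaves the granules intact. Our drying temperatures are also below the usual onset of gelatinisation, around 60 °C, so we can take these measurements as describing the native granules.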